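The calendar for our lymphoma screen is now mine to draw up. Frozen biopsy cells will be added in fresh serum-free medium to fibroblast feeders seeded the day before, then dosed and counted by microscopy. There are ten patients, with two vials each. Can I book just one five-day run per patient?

That schedule assumes a feeder sheet will stay put when another population lands on it. Such sheets can lift, leaving aggregates that no counting algorithm can resolve. Primary leukemia cells in fresh medium sometimes do this to marrow stroma, for unexplained reasons. My pairing is only suspect, but failures would cost vials as well as microscope time.

In leukemia cocultures, conditioned medium reduces lifting without evidently shifting drug responses, so I'll schedule a comparison on several samples first. Extra feeder dishes start six days before thawing. Three days before, at about 70% confluence, they get a rinse and screening medium. On the day, I'll spin that medium, suspend cells in it, and add half a volume to the existing well contents, beside fresh-medium wells. Potencies should match where both layers hold. I'll also reserve repeat slots, since conditioning doesn't prevent every failure.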